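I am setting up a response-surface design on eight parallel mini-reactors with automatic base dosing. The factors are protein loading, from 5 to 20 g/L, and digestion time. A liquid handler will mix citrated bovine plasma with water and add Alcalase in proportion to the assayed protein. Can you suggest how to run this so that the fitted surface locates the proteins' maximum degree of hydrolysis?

Normally you would feed every reactor from the raw stock, but its dialysable solutes can depress the whole surface, by roughly a third even along the dilute edge. Model fitting cannot separate them from protein because they vary together. Before loading the robot, dialyse the plasma cold (14 kDa cutoff) until successive distilled water baths remain near 1 µS/cm. Reassay protein and program the dilutions and enzyme additions from that value. Fit the surface to these runs, and include untreated controls at both loading extremes, since your plasma's response may differ.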